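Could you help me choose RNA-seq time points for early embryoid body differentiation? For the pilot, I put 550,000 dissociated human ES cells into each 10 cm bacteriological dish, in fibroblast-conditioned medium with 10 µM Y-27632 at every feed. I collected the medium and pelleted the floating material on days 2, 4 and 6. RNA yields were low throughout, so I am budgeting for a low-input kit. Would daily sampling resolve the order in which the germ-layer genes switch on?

Yields like these arise when the growing cells stay behind in the dish. You seeded about 10,000 cells/cm², and at that density conditioned medium plus continuous Y-27632 lets human ES cells attach to untreated polystyrene. ROCK inhibition also weakens their myosin II-dependent junctions, so they self-renew mostly as separate cells. Your pellets probably contain stray and dying cells, and sampling those more often will not reveal a differentiation sequence.

1. Focus on the bottom of a day 2–3 dish and look for compact, attached cells with large nuclei.
2. Stain them for Oct3/4 and Nanog, because scattering alone does not show differentiation.
3. Restart with about ten million cells per untreated 10 cm dish, in unconditioned medium without inhibitor.
4. Confirm that floating aggregates form, then collect them daily for qPCR of pluripotency and germ-layer markers.
5. Sequence day 0 and closely spaced points around the changes you find, using independent cultures as replicates.

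The attachment evidence is qualitative and comes from one laboratory, so let step 1 confirm the diagnosis. Measure your new yields before buying the kit.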